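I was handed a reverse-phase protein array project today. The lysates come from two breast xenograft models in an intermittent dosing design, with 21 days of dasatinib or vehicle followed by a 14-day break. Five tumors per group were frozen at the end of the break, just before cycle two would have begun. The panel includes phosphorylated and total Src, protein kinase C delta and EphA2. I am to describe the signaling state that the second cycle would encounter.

I nearly labeled these samples "recovered," but my only basis was the plasma half-life. After weeks of dasatinib, target phosphorylation can stay low for one to three weeks. That is a property of the tissue, so antibodies should see it as a mass spectrometer would. My working prediction is that cycle two starts with Src still suppressed.

I will normalize spots to a total protein stain, since centering on phospho-antibodies could flatten a shared decline. Next I will take log2(treated / average vehicle) separately for each model, test with Benjamini–Hochberg correction, and compare directions.

The Src activation-loop antibody recognizes several family members, so I want support from tyrosine sites on protein kinase C delta and EphA2. I must also check their total proteins, tumor size and immune markers.

Neither renewed growth nor an unremarkable transcriptome would establish recovery, because both can coexist with suppression.

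Little is known about how this effect fades or why it lingers. If I see it, I will propose sampling throughout the break and assaying drug in the tumors.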